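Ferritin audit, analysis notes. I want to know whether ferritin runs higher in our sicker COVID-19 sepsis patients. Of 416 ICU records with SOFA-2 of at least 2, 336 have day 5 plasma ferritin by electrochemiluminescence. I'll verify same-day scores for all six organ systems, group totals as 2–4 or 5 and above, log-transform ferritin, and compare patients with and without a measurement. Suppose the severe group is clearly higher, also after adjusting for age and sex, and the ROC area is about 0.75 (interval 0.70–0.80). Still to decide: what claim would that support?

Let's draw the timeline first. Ferritin and the score both sit on day 5, so we're measuring whether they go together at that moment. That matches our question, although it can't tell us which drives which or what happens next.

Then we have 80 patients without ferritin, about 19%. Some may have died or left before day 5, which simply limits whom we describe. Others may have been present but untested, which could bias us if testing followed clinical suspicion. To erase an area of 0.75, however, that minority would need a strongly reversed relationship, which is unlikely. Our comparison of measured and unmeasured patients will help show how far we can generalise.

We can therefore claim that, among ICU patients with COVID-19 sepsis and a day 5 measurement, ferritin is higher in those with same-day SOFA-2 of 5 or more than in those scoring 2–4, including after adjustment for age and sex. We'd report the adjusted geometric mean ratio with its interval and call the discrimination moderate: a randomly chosen sicker patient has the higher ferritin about three times in four. That supports ferritin as a marker of concurrent severity, without establishing prognosis or a clinical cutoff.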